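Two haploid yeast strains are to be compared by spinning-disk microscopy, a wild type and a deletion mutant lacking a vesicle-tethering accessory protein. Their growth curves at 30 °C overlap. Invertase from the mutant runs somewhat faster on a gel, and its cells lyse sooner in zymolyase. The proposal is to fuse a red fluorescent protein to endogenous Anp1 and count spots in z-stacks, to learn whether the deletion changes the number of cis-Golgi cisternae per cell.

A cisterna is counted only if the tagged cell survives and the cisterna holds enough marker to be seen.

Let a cell contain N cisternae and total marker fluorescence T, of which a fraction f lies in those cisternae. Mean spot brightness is then b = fT/N. For well-separated spots, the expected count is C = Np, where p is the fraction bright enough to detect. It follows that

C(mutant)/C(wild type) = [N(mutant)/N(wild type)] × [p(mutant)/p(wild type)].

Counts give the true ratio only when p is equal in both strains. Anp1 depends on retrograde transport, so a tethering defect can lower f or T, and hence b and p. Halving p halves the count without removing any cisternae. A smaller tag leaves this dependence intact.

Survival adds a second condition. Tagging probably weakens Anp1 slightly, and a mutant with just enough mannosylation for normal growth may have none to spare. Both conditions point to a marker outside the impaired pathway, which gives this procedure.

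1. Identify that pathway from the phenotypes. Fast-running invertase and zymolyase sensitivity implicate mannosylation.
2. Reject Anp1, Mnn9 and their GDP-mannose supplier, Vrg4.
3. Favor a protein previously tagged in this mutant. Failing that, Yol107w is a candidate because it accepts 3×EGFP in ecm9Δ, although a red fusion's brightness and tolerability need testing.
4. Tag the candidate and SEC7 in both strains in parallel. Failure confined to the candidate in the mutant calls for another marker, since occasional survivors may carry suppressors or truncated tags.
5. Verify cis identity by overlap with Anp1 in wild type, and compare with late-Golgi Sec7 in both strains.
6. Measure total and punctate fluorescence to estimate T and f. Then interpret C, and check that restoring the gene reverses any change.

The biological evidence comes from ecm9Δ in one background, with lethality only inferred. Dissecting tetrads from a tagged heterozygous diploid would test the survival condition here.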